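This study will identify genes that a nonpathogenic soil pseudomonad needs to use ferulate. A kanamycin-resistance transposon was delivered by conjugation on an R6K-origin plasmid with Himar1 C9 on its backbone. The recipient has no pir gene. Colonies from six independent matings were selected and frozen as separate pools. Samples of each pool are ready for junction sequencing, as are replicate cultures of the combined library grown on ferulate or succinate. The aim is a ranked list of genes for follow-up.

Enzyme activity needs restraining when Himar1 and its transposon must be propagated on a replicating plasmid in a host that tolerates them poorly. Leaky expression can then cause losses that compound before induction. Here, the R6K origin cannot replicate without Pir, so the plasmid is a suicide vector. The donor need not persist, and high activity helps it deliver an insertion before it disappears. We will therefore use the C9 library as built and analyse it in the standard way.

1. We will retain reads containing the expected transposon end, trim them and align the flanking DNA to the recipient genome and delivery plasmid. Plasmid matches and ambiguous alignments will be excluded.

2. We will tabulate reads at each chromosomal insertion site and report unique sites per mating, together with the fraction of possible sites occupied.

3. We will assess coverage by subsampling reads and by adding the matings one at a time. If site counts are still rising with depth, we will sequence further. If they rise only with added matings, we will report that the library is unsaturated.

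4. Counts will be normalised for sequencing depth and checked for bias with distance from the replication origin. Replicate agreement will be examined before testing.

5. For each gene, we will calculate the log2 ratio of normalised counts on ferulate to those on succinate, using a small pseudocount. We will apply a permutation test and control the false discovery rate at 5% with the Benjamini-Hochberg procedure.

6. Genes with too few insertions in the starting pools will be reported as unassessable. The remaining significant genes will be ranked by depletion on ferulate, with priority given to those supported by several independent sites.

7. Leading candidates will be checked by clean deletion and complementation, since an insertion can also affect downstream genes in an operon.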